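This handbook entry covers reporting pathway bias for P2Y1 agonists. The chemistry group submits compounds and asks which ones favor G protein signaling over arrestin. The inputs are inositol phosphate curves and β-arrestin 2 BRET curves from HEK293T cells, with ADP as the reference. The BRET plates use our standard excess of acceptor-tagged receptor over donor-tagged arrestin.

Arrestin curves arise by subtracting vehicle BRET from stimulated BRET. Abundant, constitutively active P2Y1 recruits arrestin beforehand, shrinking that difference and undermining bias estimates.

1. Dilute receptor DNA across a thousandfold range at fixed, low arrestin, balancing with empty vector. Smaller reductions may remain saturating.
2. Test vehicle, 10 µM ADP and 10 µM MRS2500 throughout. A high baseline that falls with this inverse agonist but barely rises with ADP indicates excess receptor.
3. Remeasure compounds where ADP gives its largest reproducible increase before calculating bias, because normalization cannot recover an erased response.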